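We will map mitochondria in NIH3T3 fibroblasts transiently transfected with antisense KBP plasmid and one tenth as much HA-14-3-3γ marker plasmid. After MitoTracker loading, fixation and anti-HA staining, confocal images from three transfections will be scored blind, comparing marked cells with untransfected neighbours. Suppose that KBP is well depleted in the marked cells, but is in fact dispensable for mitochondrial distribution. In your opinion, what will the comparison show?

The marker, 14-3-3γ, is a biologically active phosphoprotein-binding adaptor, and the scored cells express it while their untransfected neighbours do not. If it made mitochondria clump, that could be mistaken for an effect of losing KBP.

For this to happen, the added protein would have to disturb mitochondrial transport or anchoring enough to rearrange the network visibly. That seems unlikely here. Fibroblasts already contain abundant 14-3-3 proteins, and the marker makes up only about a tenth of the transfected DNA, so most cells should receive a modest addition to a large existing pool. Mitochondrial clumping is also not a recognised general consequence of expressing this protein.

With KBP depleted but dispensable, I therefore expect marked cells to look like their neighbours, with tubular mitochondria denser near the nucleus and extending well into the periphery. Occasional rounded or stressed cells will have compact networks, as in any transient transfection, but blind scoring across the three experiments should show no consistent difference in distribution.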